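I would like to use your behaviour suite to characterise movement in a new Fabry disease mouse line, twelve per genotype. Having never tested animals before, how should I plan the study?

I would use open field, gait analysis and rotarod, plus sensory tests, because Fabry mice can have altered pain sensitivity, and guarding sore paws can mimic weakness by shortening strides and widening stance. Twelve per genotype can detect large differences (about 1.2 standard deviations), but may miss subtle ones.

1. Arrange ethical approval and hands-on training first, and practise on spare mice.
2. Use wild-type littermates. Gla is X-linked, so hemizygous males are the simplest start. Including females broadens the findings but needs more animals.
3. Test at about 3, 6 and 12 months, since deficits may emerge late. Choose one primary outcome beforehand.
4. Handle the mice for a week, and allow 30 to 60 minutes in the room before each session.
5. Run one test daily, gentlest first. Start with 20 minutes of open field, then gait (three to five steady crossings), von Frey and grip strength.
6. Follow with three days of rotarod, accelerating from 4 to 40 rpm over five minutes, with three trials daily, 15 minutes apart. Keep practice equal and brief, as exercise might affect progression. Finish with heat sensitivity.

Test blind, with genotypes interleaved and the same handler, time of day and room temperature. Record weight and walking speed, as both can mimic genotype effects, and treat each mouse as one replicate. If gait and sensitivity both differ, add a final swim speed test, which unloads the paws. Normal swimming and rotarod in hypersensitive mice would suggest guarding. If you suspect subtle clumsiness, add a balance beam, which is often more sensitive than rotarod.

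Allow about two weeks of suite time per age.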